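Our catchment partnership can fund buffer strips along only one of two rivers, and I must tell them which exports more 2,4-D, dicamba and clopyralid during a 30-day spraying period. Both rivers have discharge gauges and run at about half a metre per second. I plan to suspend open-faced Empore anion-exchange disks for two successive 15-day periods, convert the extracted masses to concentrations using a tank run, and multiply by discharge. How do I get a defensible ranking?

Your ranking depends first on retrieving usable disks. In currents like these, bare disks can begin losing structural integrity at around seven days. By day fifteen they may be difficult to process at all, and cleaning the extracts cannot help. Use them only for screening over one to four days. Evidence for that lifetime is narrow and the cause unknown, so check spares in both rivers.

1. Cover the monitoring disks with 0.2 µm polyethersulfone membranes, soaked overnight in methanol and rinsed. Before assembly, condition the disks with acetone, methanol, water, 1 M sodium hydroxide and water. Keep them wet.
2. Measure recovery from spiked, dried disks using 10 mL of 9:1 ethyl acetate/acetic acid. Evaporate all the acetic acid before methylation. Clopyralid may recover poorly, probably through strong binding, so rank it only if recovery is adequate.
3. Calibrate covered assemblies in spiked river water at realistic flow and temperature. Replace the water before about 10% has been cleared, measuring concentrations on both sides of each change.
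4. Fit M(t) = M∞(1 − exp(−kt)) for each herbicide. Regress mass on time up to its half-time, ln(2)/k, and divide the slope by mean water concentration to get Rs in L/day.
5. Set the exchange interval by the fastest-equilibrating compound. Covered disks can still reach half of equilibrium in six days, so budget for five six-day deployments. Lengthen them only if including later points hardly changes the slope. Otherwise you will understate exports.
6. Deploy replicates simultaneously in both rivers. Record their condition at collection, check their agreement and calculate C = M/(Rs × t).
7. Multiply C in ng/L by the litres discharged during each interval, divide by one billion for grams, and sum the intervals.

These loads are approximate, because time-weighted concentrations underrepresent pulses that coincide with high flow. Take storm samples to check this, and recommend one river only if the difference exceeds the combined uncertainty.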